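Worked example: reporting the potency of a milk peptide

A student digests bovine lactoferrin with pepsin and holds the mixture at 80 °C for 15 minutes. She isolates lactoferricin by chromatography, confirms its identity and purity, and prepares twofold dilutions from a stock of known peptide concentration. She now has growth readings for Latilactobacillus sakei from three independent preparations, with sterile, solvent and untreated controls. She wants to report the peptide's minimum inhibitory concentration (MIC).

The wells contain purified lactoferricin, quantified after isolation, and this peptide tolerates the heating used to inactivate pepsin.

Heating is a concern when the test material is a crude hydrolysate. Such a mixture may depend on larger fragments or cooperating peptides, and can be much less potent after a heat stop than after adjustment to pH 8.0. Here those other components have been removed and form no part of the question. The student has no reason to repeat the digestion.

She should read the assay in the ordinary way. After confirming that the sterile wells stayed clear and that the solvent permitted normal growth, she subtracts the background absorbance and calculates percentage inhibition as 100 × (1 − treated absorbance/untreated absorbance). The MIC is the lowest concentration that meets her predefined endpoint. She reports it for each preparation, together with the strain, medium and endpoint, treating a difference of one dilution as normal variation. The result is labelled as the MIC of purified lactoferricin.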